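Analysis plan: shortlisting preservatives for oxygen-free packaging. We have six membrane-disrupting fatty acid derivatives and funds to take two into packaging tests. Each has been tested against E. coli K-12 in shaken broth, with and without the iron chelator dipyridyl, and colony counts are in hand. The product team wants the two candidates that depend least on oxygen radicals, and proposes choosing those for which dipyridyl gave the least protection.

We will rank candidates by their killing without oxygen. Ranking by lack of protection could mislead, because dipyridyl that is harmless alone can increase the radical signal, DNA damage and killing caused by a membrane-active compound. Findings vary between compounds and laboratories, so each candidate needs checking.

The primary comparison will be aerobic versus anaerobic treatment without chelator. We will use anaerobic starters and oxygen-purged medium, and confirm that an obligate aerobe cannot grow.

To interpret the existing counts, we will also cross solvent and candidate with 0, 250 and 500 µM dipyridyl in at least three independent cultures. Both experiments will measure colony-forming units (CFU) and hydroxyphenyl fluorescein (HPF) fluorescence by flow cytometry, with no-dye controls. Killing is log10(CFU without candidate / CFU with candidate) under matching conditions.

If dipyridyl lowers both signal and killing, radicals may contribute. A baseline signal with continued killing means they are probably unnecessary. A persistent or higher signal will be recorded as inconclusive and will earn a candidate no credit toward the shortlist.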